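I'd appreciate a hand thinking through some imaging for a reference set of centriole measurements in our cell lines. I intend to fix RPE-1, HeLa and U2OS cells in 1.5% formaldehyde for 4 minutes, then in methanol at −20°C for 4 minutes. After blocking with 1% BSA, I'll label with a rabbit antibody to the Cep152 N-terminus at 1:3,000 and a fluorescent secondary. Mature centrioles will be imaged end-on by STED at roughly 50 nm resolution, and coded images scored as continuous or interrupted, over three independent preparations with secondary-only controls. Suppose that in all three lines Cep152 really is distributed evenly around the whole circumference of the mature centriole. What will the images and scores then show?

Cep152 forms a sleeve around the proximal end of the mature centriole, with its N-terminus pointing outwards. Brief formaldehyde fixation holds the structure in place, and cold methanol permeabilises the cell and extracts some surrounding material. Viewed end-on, labels along the sleeve's height project onto one ring, roughly 400 to 500 nm across. The antibodies add perhaps 10 to 20 nm of positional spread, so 50 nm STED will readily separate the ring from its dark centre. Each resolved stretch of the circumference collects signal from multiple molecules.

Could hidden epitopes make an even ring look broken? A visible gap would need most of the N-termini to be inaccessible across at least 50 nm or so of arc, and through the sleeve's full height. Scattered masking by cross-links or binding partners would mainly dim the ring or make it grainy. The N-terminus is on the accessible outer face, and four minutes in 1.5% formaldehyde is light cross-linking, so there is little reason to expect whole sectors to be blocked. An attached procentriole might cause a local dip in some cells, but would be unlikely to change the overall scoring.

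The images should therefore show closed Cep152 rings with dark centres in RPE-1, HeLa and U2OS cells, with some mottling from antibody labelling and photon noise, and no consistent gaps or repeating pattern. Secondary-only controls should show no ring. The large majority of coded images should be scored as continuous in each line and in all three preparations, with an occasional dim or tilted centriole scored as interrupted. Your reference set would correctly record Cep152 as continuous around the mature centriole at about 50 nm resolution.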